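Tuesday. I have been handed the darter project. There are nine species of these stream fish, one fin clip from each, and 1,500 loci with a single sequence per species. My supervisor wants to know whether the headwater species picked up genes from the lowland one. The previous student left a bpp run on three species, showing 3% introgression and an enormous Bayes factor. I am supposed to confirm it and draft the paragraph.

These data arise by collapsing each fish's two chromosome copies into one consensus, which can blend haplotypes and leaves population sizes poorly known. That may be why, though nobody is sure, a decisive 3% can depend on which species and other events are modelled. More triplets could all agree and still mislead me.

So I'll queue all nine species today, on random halves of the loci, then add sets of about five. I'll fit both sizes with and without major gene flow elsewhere. If support holds everywhere, I'll claim introgression. If verdicts differ, I'll write "unresolved".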